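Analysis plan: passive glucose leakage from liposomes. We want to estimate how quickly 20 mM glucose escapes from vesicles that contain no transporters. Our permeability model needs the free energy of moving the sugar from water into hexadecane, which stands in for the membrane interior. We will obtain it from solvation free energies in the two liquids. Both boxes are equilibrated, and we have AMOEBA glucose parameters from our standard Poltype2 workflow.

Before either run, we will restore glucose's hydroxyl oxygen quadrupoles to their full gas-phase values, dividing every component by any scaling factor applied. The customary 0.6–0.7 comes from small alcohols and weakens hydrogen bonding at all five hydroxyls. It leaves hydration about 4–6 kcal/mol less favorable than the commonly used, though uncertain, experimental value. Because partitioning depends exponentially on free energy, that could greatly exaggerate leakage. We will validate the hexadecane leg separately and use these parameters only for dilute solutions, since full quadrupoles worsen diffusion in concentrated ones.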